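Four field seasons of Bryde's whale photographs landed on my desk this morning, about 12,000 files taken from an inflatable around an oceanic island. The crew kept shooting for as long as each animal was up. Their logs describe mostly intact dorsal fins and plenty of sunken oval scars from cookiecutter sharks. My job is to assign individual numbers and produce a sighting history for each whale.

The natural first move would be to keep only close broadside shots showing the entire fin. But that filter protects fin outlines from foreshortening, and these outlines tell me little. I need the sunken scars, which can be plainer at a slant, probably thanks to shading. I could end up throwing out the only picture linking two sightings and giving one whale two numbers.

My first pass will instead save anything with readable fin or body detail, including far-off, angled, and finless shots. Clear pictures of unscarred animals stay as well. Next I will arrange files by surfacing, then by whale, and pick the best of each body region for each side and angle. A quartering shot does not duplicate a side view.

Then I need two grades. For body marks, I add focus (1 excellent, 4 moderate, 9 poor) to contrast (1 ideal, 3 reasonable, 9 poor). I will call 2–4 excellent, 5–7 good, 10 fair, and 12 upward poor. For fins only, I take that sum and add angle (1 perpendicular, 2 slight, 9 oblique) and visibility (1 complete, 8 obstructed). Those bands run 4–6 excellent, 7–9 good, 10–11 fair, and 12 upward poor. Even a perfect oblique shot lands on 12, so I must never purge scar pictures using that column.

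My searchable sheet will hold the view, kind of mark, position on the body, and number of scars. A second examiner has to agree with every match. We will need one conspicuous feature at minimum, and several body marks whenever the fin is ordinary.

Keeping so much should be manageable if the population is small, but I have no measured gain to promise. I will watch where familiar scars become unreadable across several bursts, then count how many confirmed matches oblique frames add in a trial batch. Whales with distinctive fins will show me whether scars persist, and any genotypes will give an independent check on my numbering.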